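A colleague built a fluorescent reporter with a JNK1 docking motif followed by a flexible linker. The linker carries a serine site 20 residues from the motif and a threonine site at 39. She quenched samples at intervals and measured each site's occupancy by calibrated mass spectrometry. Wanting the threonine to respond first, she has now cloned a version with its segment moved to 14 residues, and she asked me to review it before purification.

JNK1 rates about 13 to 43 residues downstream of the docking motif mostly reflect the acceptor and its flanks, whichever instrument records them. Her move should therefore gain little. She should put serine at the intended early site and threonine at the late one, with equally efficient flanks, since unequal flanks can overturn serine's advantage. Both should remain downstream, as upstream sites are strongly suppressed. Support is narrow and laboratories disagree, so she should verify the design by comparing both sites' time courses before and after exchanging the acceptors.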